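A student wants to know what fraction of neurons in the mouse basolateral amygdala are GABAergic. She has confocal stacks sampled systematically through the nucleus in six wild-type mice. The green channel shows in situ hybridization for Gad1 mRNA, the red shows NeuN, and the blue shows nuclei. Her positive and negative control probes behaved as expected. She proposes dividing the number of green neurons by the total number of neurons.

A count of green cells measures interneurons only as well as the source of the color tracks GABAergic identity.

Suppose a sample holds I interneurons and P principal neurons, which are labeled with probabilities s and f respectively. The expected green count is G = sI + fP, and the total count is T = I + P. The ratio G/T estimates the desired I/T when s is near one and f is near zero.

The term fP matters when the color comes from a transgene expressed outside its intended population. In the basolateral amygdala, a GAD65-EGFP line that is selective in cortex appears to label enough principal neurons to make up about a third of its green cells. Work with that line needs an excitatory counterstain and independent identification of each cell.

These mice, however, are wild-type, and the green signal is the cells' own Gad1 transcript. There is no reporter to be misexpressed, and the signal is the very evidence one would use to validate a reporter. With the probe controls working, it is reasonable to take f as negligible and s as high. The student's ratio is right, and she can proceed as planned.

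1. Outline the nucleus using the same anatomical landmarks in every animal.
2. Set the Gad1 threshold against the negative control and apply it consistently.
3. Count NeuN-positive cells with an optical disector, taking each nucleus once so that large cells are not favored. Sum across stacks to obtain T for each mouse.
4. Count how many of those same cells exceed the Gad1 threshold to obtain G.
5. Calculate G/T for each mouse.
6. Report the mean of the six fractions with a confidence interval, treating the animal as the unit of replication.

Nothing needs to be subtracted from the green count.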